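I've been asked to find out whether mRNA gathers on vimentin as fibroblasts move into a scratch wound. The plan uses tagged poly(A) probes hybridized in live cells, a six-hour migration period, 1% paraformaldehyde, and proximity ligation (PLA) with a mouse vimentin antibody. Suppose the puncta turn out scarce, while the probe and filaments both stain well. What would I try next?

I'd be tempted to clear the sample preparation, since both partners would be visible. But I'd be using two individual measurements to vouch for a joint one. A reaction needing neighbouring reagents and working enzymes has ways to fail that simple labeling doesn't share.

So the fixative stays on my list. Paraformaldehyde can depress mRNA–vimentin PLA while leaving immunofluorescence intact. Perhaps crosslinks obstruct the reagents, but that hasn't been established. I could end up reporting that migrating cells keep little mRNA on vimentin when I had merely undercounted it.

Switching to cytoskeletal buffer won't solve this. With hybridization finished before fixation, I can cater to the protein: methanol for 10 minutes, then acetone for 2, at the customary −20 °C. That gives more vimentin PLA signal with no detectable probe loss, though the evidence is too thin to tell me how much more.

I'll put both fixations through PLA, about 30 cells apiece, and repeat. Each gets untagged probes and a 4-hour, 6 mM acrylamide control. If fixation is limiting, methanol should raise puncta per probe volume while both controls stay low.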